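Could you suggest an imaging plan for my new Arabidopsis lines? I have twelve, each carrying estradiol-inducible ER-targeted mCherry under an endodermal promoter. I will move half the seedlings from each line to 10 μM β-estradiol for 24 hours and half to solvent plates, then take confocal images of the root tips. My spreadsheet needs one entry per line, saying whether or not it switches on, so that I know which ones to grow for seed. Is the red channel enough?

Yes, the red channel will do. This reporter needs extra care when you want to know where expression stops. With one estradiol-inducible ER-mCherry cassette in Arabidopsis roots, neighbors of the expressing cells show a weak nuclear and cytoplasmic halo, so counting every red cell can make a domain look too wide. For that kind of question, you would use ER-targeted CFP and count only cells with clear ER signal.

Your spreadsheet asks only whether each line switches on. A halo around induced cells cannot change that answer, whatever produces it, so a second reporter would add nothing here.

Set the exposure on an induced root, keeping the bright cells below saturation. Image several induced and solvent-treated seedlings from every line with the same laser power and gain, at a comparable position along the root. Enter yes when the induced roots are clearly brighter than their own controls, and make a note of any line that is already bright on solvent. Keep your mCherry lines, and grow the ones that induce clearly for seed.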